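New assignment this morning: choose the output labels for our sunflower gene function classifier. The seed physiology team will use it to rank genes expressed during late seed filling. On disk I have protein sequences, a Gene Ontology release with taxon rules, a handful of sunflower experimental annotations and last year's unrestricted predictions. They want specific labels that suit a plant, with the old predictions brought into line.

Subtracting forbidden branches is tempting, but curated plant terms sometimes sit below, or regulate, supposedly non-plant processes. I would lose them silently.

So my base will be experimental terms from green plants as a whole, sunflower being too sparse, plus plant-exclusive terms and all ancestors, with their origins noted. Each clash with a taxon rule gets an individual look. I'll keep true plant biology and relevant effects on other organisms, drop apparent predictions coded as manual work, and rebuild the ancestry. Animal parents can stay as invisible scaffolding, though that workaround is untested.

Last year's out-of-set calls will move to their most specific permitted ancestors along all paths, marked tentative, with the old labels alongside.

Then I must explain any experimental annotations dropped, track down why any animal labels persist, and scan the leftovers for missing functions. Seed dehydration may need adding by hand, although the classifier cannot learn it without training examples. I can't promise better accuracy, so I'll reserve some experimental annotations at the outset to measure it.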